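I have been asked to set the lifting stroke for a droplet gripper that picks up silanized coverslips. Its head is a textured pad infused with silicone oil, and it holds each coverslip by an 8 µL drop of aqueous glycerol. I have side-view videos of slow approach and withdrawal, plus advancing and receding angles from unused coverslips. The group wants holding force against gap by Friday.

The force depends on the coverslip's angle, so that comes first. Oil can creep over the drop and form a pinning ridge on the glass, which rules out assuming either the dry angles or a slippery coverslip. I should allow for roughly double the dry range, without advancing or receding plateaus, while the pad does nearly all the sliding. I'll extract angle and radius at both ends of every frame and calculate force from those shapes, using the oil-cloaked tension. Evidence across coatings is thin, so I'll compare sessile drop angles before and after oil contact.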